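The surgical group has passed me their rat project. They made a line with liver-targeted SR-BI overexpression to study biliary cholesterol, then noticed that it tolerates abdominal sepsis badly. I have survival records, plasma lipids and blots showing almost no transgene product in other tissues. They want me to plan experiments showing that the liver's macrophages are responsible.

The standard move is to compare survival and macrophage function between genotypes, which assumes that a liver transgene leaves other organs normal. In mice, it can strip the resting adrenal cortex of nearly all lipid and weaken the corticosterone response to sepsis, probably by diverting HDL cholesterol. That rests on little evidence, and I can't assume rats behave alike.

So I'll stain frozen adrenals with Oil Red O, at rest and 24 hours into sepsis, and divide droplet area by cortical area. I'll also compare the genotypes' corticosterone while they are septic.

The survival experiment will split both transgenic and wild-type rats between vehicle and a glucocorticoid plus mineralocorticoid, starting at surgery. Rat doses will need a pilot.

I'll calculate steroid survival minus vehicle survival separately for each genotype, because harm to normal rats could erase the gap and pass for rescue. A gain in transgenics suggests adrenal involvement if the histology and hormones agree, although steroids also reduce inflammation. Only then can I weigh the macrophage explanation.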